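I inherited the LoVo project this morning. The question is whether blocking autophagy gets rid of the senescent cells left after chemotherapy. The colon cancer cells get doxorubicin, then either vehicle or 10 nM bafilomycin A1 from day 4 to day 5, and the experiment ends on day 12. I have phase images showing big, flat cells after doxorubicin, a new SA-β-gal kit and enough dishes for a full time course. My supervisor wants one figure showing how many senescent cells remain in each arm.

The usual approach is to count blue cells on day 12, but that could show clearance where none occurred. Bafilomycin can suppress this staining almost completely a week after washout, probably through lasting disruption of the lysosomal enzyme. Requiring blue plus p21 would fail too, because a cell missing either marker gets dropped. I need a definition with no SA-β-gal in it.

First, I'll sample and count untreated cells and both arms on day 4 before dosing, on day 5 and on day 12.

For DNA content, I'll harvest the attached cells, fix them in 70% ethanol and add propidium iodide with RNase. I need at least 10,000 events on a log axis, with a doublet gate that spares the giants. Untreated G1 cells give me the 2C position for aligning histograms, and the same 2C, 4C, 8C and 16C gates go on everything.

Then I'll divide cells above 4C by all intact singlets, and multiply that fraction by the dish count. The figure needs both values. If bafilomycin merely holds back diploid regrowth, the fraction can climb without a single extra polyploid cell.

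Parallel wells get EdU for 24 hours. There I'll count cells that are EdU-negative and above the untreated 95th percentile for both size and p21. If LoVo makes few polyploid cells, this becomes my main readout, since the DNA score misses arrest at 2C and 4C.

I'll back it up with secreted IL-8 and VEGF per cell, plus a death assay, because dying cultures can also have high IL-8.

The kit still gets used, in its own panel. The evidence rests largely on one line and one dose, and my scores need validating, so I want them to track the stain after doxorubicin alone. Losing only the blue after bafilomycin would suggest interference. Finally, I'll watch spare dishes for regrowth before calling anything permanent.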